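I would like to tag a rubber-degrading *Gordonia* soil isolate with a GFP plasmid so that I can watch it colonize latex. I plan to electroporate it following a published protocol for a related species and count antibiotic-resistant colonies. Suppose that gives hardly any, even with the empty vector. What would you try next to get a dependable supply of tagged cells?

Look at the washes, which your protocol probably keeps ice-cold. Being published doesn't make that the best choice for your isolate. Fresh *Nocardia cholesterolicum* NRRL 5767 transforms much better after room-temperature washing than after cold preparation, although the two weren't tested in parallel. Whether your *Gordonia* responds that way is unknown, so let it tell you.

Divide one culture equally, and wash one half cold and the other at room temperature. Bring both to the same final volume, since clumps make optical density unreliable. From there, use identical chilling, DNA, pulse and recovery, with a no-DNA control for each half. Count the colonies, check several from each by PCR, and repeat with independently grown cultures. Do this whether or not the cells clump, and give no credit for a smoother suspension.

If both halves do badly, temperature remains in question while you examine the DNA, growth stage, pulse and selection. Move to room-temperature washes only if they repeatedly deliver more verified transformants.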